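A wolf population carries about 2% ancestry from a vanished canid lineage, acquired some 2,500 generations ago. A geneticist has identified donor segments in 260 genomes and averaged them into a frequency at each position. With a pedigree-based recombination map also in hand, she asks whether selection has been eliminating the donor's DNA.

Recombination at r Morgans per base leaves tracts about 1/(rt) bases long after t generations. Ignoring false positives, observed frequency is approximately f × d, true frequency times detection probability. Shorter tracts escape detection, so d falls as r rises. Even constant f can therefore yield a negative correlation, whatever the sample size.

Because d depends on caller and threshold, vary both. Correlate maximal overlap Haar wavelet coefficients between maps at each scale, and interpret correlations with recombination only where maps and signs agree. Expect that to require several megabases, although this model fixes no cutoff.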